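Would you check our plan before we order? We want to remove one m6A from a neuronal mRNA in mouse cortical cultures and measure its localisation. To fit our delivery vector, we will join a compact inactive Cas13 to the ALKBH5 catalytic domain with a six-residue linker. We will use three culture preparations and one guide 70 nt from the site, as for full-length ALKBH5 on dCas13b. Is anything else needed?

You have removed parts of a system while keeping a figure obtained with the whole. If those parts contributed to the figure, it will now be too generous. Gene delivery offers a case: doses of BaEV-coated vector set on ordinary human cells deliver very little to cells missing the better of its two receptors.

In your case, the rest of ALKBH5 may help it to hold RNA and act far from the guide. I therefore suspect that 70 nt is beyond your editor's reach. You could see normal localisation and dismiss a mark that was there all along.

The nearest guide to what may happen is dLwaCas13a with a short linker to the same domain. There the spacer should overlap the methylated adenosine, in spite of the enzyme's single-strand preference, and a gap as small as 3 nt can prevent editing. That rests on little evidence, and your Cas13 is different, so map your own window. Order two or three guides covering the base, plus flanking ones about 3, 20 and 70 nt away. Compare them by SELECT, normalising to an unmethylated position on the transcript and including the inactive H204A fusion. Start imaging only with a guide that demonstrably lowers methylation.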